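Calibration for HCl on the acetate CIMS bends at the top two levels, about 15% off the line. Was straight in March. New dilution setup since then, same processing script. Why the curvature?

My best bet is the new dilution setup, either delivering something other than the calculated concentration or reaching higher levels than in March. First plot the raw acetate signal against HCl level.

If acetate holds steady, suspect the flows. The top levels may push a controller to its limit or below about 10% of full scale, or back pressure may restrict the source. Measure both flows with everything connected, and recalculate using the total flow. If you dilute humid air with dry standard, keep the final humidity constant too, since it affects sensitivity.

If acetate falls by more than about 10% and the top points read low, you are probably depleting the reagent ion. Normalising only partly corrects that, so dilute further or fit only the linear range.

The other candidate is HCl sticking to new tubing, which shows up as slow settling and different readings going up and down. Use short PFA lines, remove any steel after the mixing point, and condition at the top level for an hour.

For the next run, step up and then down, waiting for each plateau, and make the top concentration with two different flow combinations. If those disagree, the dilution is responsible. If it remains unclear, reconnect the March setup, and hold off on fitting a quadratic, which could build a delivery error into your data.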